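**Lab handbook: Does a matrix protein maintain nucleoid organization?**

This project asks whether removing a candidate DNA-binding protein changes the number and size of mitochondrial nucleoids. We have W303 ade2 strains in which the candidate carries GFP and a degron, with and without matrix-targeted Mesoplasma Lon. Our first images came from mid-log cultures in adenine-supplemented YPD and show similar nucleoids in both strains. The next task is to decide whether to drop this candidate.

Keep the candidate until you have scored cells that demonstrably lack it. In this background, the protease gives detectable degradation only after adenine becomes limiting and growth slows. The mid-log cells probably retained their protein.

1. **Choose the gentler strain.** Use the targeted protease in place of the PIM1 coding sequence. ADH1-driven expression removes more target, but itself alters nucleoids and mildly impairs respiratory growth.
2. **Run controls in parallel.** Include protease-free, degron-free and protease-only strains. The protease alone can change Cox2 and mitochondrial DNA levels.
3. **Prepare a defined base so that you control adenine.** Combine 0.67% yeast nitrogen base without amino acids, leucine at 380 mg/L, every other standard amino acid at 76 mg/L and para-aminobenzoic acid at 7.6 mg/L. Add uracil at 76 mg/L for ura3 strains.
4. **Grow with the target intact.** Supply 2% glucose and 50 mg/L adenine, which holds degradation off. Shake at 30°C to OD600 1.2–1.5 and save a starting sample.
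5. **Withdraw adenine.** Wash, then resuspend at about OD600 3 in base with 1% glucose and 0–2 mg/L adenine. This is the decisive step, because expressing the protease is insufficient. Maintain one portion in high adenine as the uninduced comparison.
6. **Follow GFP hourly.** Loss should appear after 2–3 hours, although each new target needs checking. The adenine requirement is known mostly from reporter images. Let the cells redden, and avoid mistaking vacuolar pigment for an mCherry signal.
7. **Collect every strain at about 4 hours.** Matched timing matters because mitochondrial GFP without a degron brightens during the shift. If the candidate also occupies another compartment, blot proteinase K-treated mitochondria, as total extracts can mask depletion.
8. **Score the nucleoids.** Attribute a change to the candidate only if it exceeds that in the shifted controls. If the candidate persists, record the experiment as inconclusive.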